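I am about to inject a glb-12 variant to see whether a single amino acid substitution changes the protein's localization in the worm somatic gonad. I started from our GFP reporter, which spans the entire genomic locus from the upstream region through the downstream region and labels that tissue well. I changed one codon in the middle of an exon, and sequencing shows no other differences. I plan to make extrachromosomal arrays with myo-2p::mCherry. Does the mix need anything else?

Your mix is fine as planned. Constructs with glb-12 flanks lose somatic gonad expression when a cDNA, sensor or recoded sequence replaces the genomic gene and removes its native introns. Those constructs need the introns supplied, for example as co-injected PCR fragments. You changed one codon in the entire genomic locus, so every native intron is still in place and extra fragments are unnecessary.

Inject the variant at the concentration and in the DNA form that worked for the parent reporter, with myo-2p::mCherry at 2.5 ng/µL and the same amount of any carrier. Make wild-type reporter lines under matching conditions, and keep several independent lines of each.

Image at least ten animals from several lines for each construct, using the same age and microscope settings. Arrays are mosaic, so assess localization only where the somatic gonad clearly expresses GFP. Compare cells of similar brightness, because overexpression can itself alter where a protein accumulates. A shift that recurs across independent variant lines can reasonably be attributed to the substitution.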